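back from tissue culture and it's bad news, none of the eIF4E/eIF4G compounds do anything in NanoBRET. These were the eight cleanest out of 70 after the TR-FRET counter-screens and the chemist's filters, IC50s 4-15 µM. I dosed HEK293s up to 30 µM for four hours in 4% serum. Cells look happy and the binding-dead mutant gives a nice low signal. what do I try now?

Most likely they aren't potent enough yet, since 4-15 µM compounds often need far more than 30 µM in cells. Poor entry is next, then a TR-FRET artefact. Your mutant suggests the reporter works.

- Repeat NanoBRET with and without digitonin (start around 50 µg/mL), up to 100 µM if soluble. Include an eIF4G or 4E-BP1 competitor peptide in the permeabilised wells.
- If compounds work only after permeabilisation, tackle permeability or efflux, and try serum-free dosing.
- If only the peptide works, confirm binding by SPR or NMR, then improve the real binders towards submicromolar potency.
- If the peptide fails too, lower reporter expression and incubate longer.

An mTOR inhibitor such as Torin 1 makes a useful intact-cell positive control. Your fallback is an m7GTP pull-down from compound-treated lysate, blotting for eIF4G.

If all eight fall through, revisit any hits rejected solely by a dual-tagged eIF4E counter-screen, which real binders might also inhibit. Test those that spare a tag-only control for direct binding.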